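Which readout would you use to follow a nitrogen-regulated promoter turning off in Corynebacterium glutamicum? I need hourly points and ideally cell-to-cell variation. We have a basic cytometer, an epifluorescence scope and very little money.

I'd use a destabilized fluorescent protein and read it on the cytometer, which gives you thousands of single cells per time point for almost nothing. Ordinary GFP disappears mainly by dilution, so it would report shutoff hours late.

Fuse your promoter to eYFP or a fast-maturing GFP, both of which work with a 488 nm laser, and add the ASV variant of the C. glutamicum ssrA tag using a primer. Destabilized eYFP has been published for this organism, so try requesting the plasmids first. Build an untagged version alongside, since tagging costs brightness, and try the faster AAV variant only if you have signal to spare. A shuttle plasmid is fine for a pilot, but integrate the reporter before interpreting variation, because copy number adds its own noise.

For an AmtR-controlled promoter, induce in nitrogen-limited CGXII, remembering that the standard recipe contains urea as well as ammonium. Add about 50 to 100 mM ammonium to half the culture and leave the rest limited. Sample hourly, with extra points at 15 and 30 minutes, dilute into filtered PBS and immediately collect 20,000 events at low flow. Trigger on side scatter, keep the settings fixed and include nonfluorescent cells. Check a few samples under the microscope, because V-shaped pairs and clumps can masquerade as a bright subpopulation.

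Measure the reporter's half-life after blocking translation in both nitrogen conditions, aiming for an hour or less. The same tagged protein behind a constitutive promoter will show whether the shift changes fluorescence independently of your promoter.

If the cytometer can't separate induced cells from background, take snapshots on 1.5% agarose pads and measure a few hundred cells in Fiji. If the tag leaves too little signal for either instrument, use the untagged version and correct for growth dilution. RT-qPCR on a few samples gives the best check of shutoff timing, although only as a population average.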